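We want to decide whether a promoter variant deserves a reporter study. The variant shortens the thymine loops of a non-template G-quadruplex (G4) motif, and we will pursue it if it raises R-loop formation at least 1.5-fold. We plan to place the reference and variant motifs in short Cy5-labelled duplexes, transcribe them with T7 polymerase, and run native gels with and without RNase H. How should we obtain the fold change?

A ratio of digestible signals could hide the very increase we are looking for. To see why, follow the products through the digest.

Each template yields a fast R-loop containing a DNA G4 and a slow one containing a DNA:RNA hybrid G4. Call their combined percentage Y. In this system, mild RNase H treatment eliminates the slow band but leaves L percentage points in the fast band. Subtraction therefore gives:

Apparent fold change = (Y variant − L variant) / (Y reference − L reference).

This equals the true ratio only if the same proportion survives on both templates, yet shorter loops favour survival. Imagine yields of 48% and 24%, with 20 and 4 points remaining. The real change is twofold, but subtraction gives 28/20, or 1.4, and we would drop the variant.

The remedy is to measure Y before digestion.

1. Identify the bands in reactions where GTP is replaced by 4 mM GMP plus 1 mM analogue. ITP blocks both, and 7-deaza-GTP suppresses the slow one alone.
2. Fold untranscribed DNA in 100 mM KCl and 40% PEG-200, cooling from 95 °C at 1 °C per minute. This G4-only marker runs well beneath the R-loops. Do not score comigrating or ITP-persistent material as R-loop.
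3. Stop samples right before loading with 10 mM EDTA and about 0.08% SDS. Without SDS, part of the fast species runs in additional upper bands.
4. Image by direct Cy5 excitation. In each undigested lane, Y = 100 × (fast + slow) / whole-lane DNA signal.
5. Because laboratories get different digestion results, test both templates with 2.5 U enzyme per 20 µL. Give one aliquot 5 minutes at 25 °C and another 15 to 30 minutes at 37 °C, and include untreated and marker lanes.

The longer, warmer digest may clear both bands, making L zero and subtraction sound. Otherwise, divide the variant's undigested Y by the reference's, and start the reporter study if the ratio reaches 1.5.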